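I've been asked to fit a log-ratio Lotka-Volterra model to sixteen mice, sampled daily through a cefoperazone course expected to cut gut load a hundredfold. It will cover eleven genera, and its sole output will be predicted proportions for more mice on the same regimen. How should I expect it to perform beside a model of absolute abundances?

I'll be declaring a moving total stationary, and fitted numbers pay for such declarations. It reminds me of dye calibration, where borrowing the wrong ion permeabilities gives a tidy fit but a false sensitivity to voltage.

That could well happen here. Once mean-scaled load has a variance near 1, growth rates may bear no relation to those from an absolute fit, probably because they absorb the load effect. Interactions do fairly well despite being the terms that load multiplies, and drug effects do best.

To mislead anyone, though, a growth coefficient has to be read as biology, and I'm delivering only predicted proportions. Coefficients can offset one another and still predict well. On the modest mouse evidence available, I expect composition forecasts at least as good as the absolute model's. I'll go ahead with log-ratios and my routine validation on held-out mice.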